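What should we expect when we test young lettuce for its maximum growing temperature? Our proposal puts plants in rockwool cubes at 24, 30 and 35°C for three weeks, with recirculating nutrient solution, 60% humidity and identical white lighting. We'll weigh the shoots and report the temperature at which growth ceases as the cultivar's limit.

One percentage across several temperatures looks like a controlled variable, but the air's pull on water grows as it warms. Any process sensitive to drying then suffers most in the hottest treatment.

That pull nearly doubles across your range. If the shoots can't draw solution quickly enough, growth will cease early and you'll report too low a limit.

For lettuce, this is only a suspicion. Practical experience with potted Arabidopsis is that weeks above about 32°C require at least 80% humidity, which permits growth at 36°C, probably by easing water loss. Lettuce may differ, and high humidity can worsen its tipburn. Add a second 35°C group at 80%, verify both settings at leaf height, and record new leaves and tipburn as well as weight. If that group grows while the other stalls, failure at 60% hasn't established the cultivar's heat limit.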